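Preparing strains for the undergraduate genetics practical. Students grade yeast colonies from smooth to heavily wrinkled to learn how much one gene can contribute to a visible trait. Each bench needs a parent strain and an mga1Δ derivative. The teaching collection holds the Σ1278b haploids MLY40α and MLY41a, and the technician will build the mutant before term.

Most people would transform either haploid and trust the parental control. However, MLY40α carries a nearly invisible RIM15 nonsense allele, 1216G>T, which greatly strengthens the weak effects of mga1Δ and tpk2Δ.

1. Sequence RIM15 in your stock, because appearance will not reveal the defect.
2. Delete MGA1 in verified RIM15⁺ MLY41a, so students grade a true single mutant. Expect little or no change.
3. Give each bench MLY41a as its control, because MATα colonies in this lineage are slightly less complex even with functional RIM15.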